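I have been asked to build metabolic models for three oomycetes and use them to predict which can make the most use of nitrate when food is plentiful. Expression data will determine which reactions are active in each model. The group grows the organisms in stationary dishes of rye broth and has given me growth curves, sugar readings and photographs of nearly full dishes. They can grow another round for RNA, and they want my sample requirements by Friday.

Most people would request the biggest mats still gaining weight and feed their expression values into the models. But weight keeps climbing after free amino acids are exhausted, even with sugar present. Depletion pushes some species toward nitrate much more than others, so my ranking could describe hungry cultures.

I need samples staged by their broth. I will request one batch and depth, an uninoculated reference, and a pilot per species spanning 10–80% coverage, calculated as the squared ratio of mat to dish diameter. We will filter the broth, precipitate protein, measure free amino acids and divide by the reference.

I want about half or more left. That may mean only 20% coverage, so we may have to pool mats. Each dish's broth must be frozen and assayed before sequencing, and I will accept 40–70% remaining, provided the species end up similar. Those values will accompany the models.

My window is untested. I will check whether the ranking holds with expression data from younger mats.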